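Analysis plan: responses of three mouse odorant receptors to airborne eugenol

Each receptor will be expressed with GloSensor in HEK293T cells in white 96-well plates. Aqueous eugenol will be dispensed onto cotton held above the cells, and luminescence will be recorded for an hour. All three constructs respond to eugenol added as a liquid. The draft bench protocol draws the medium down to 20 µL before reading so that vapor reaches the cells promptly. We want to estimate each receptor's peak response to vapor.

A result from the draft protocol would probably understate the peaks and could label a weak receptor unresponsive. Despite the shorter diffusion path, 20 µL can be expected to give only about a third of the signal at 50 µL. Drying, osmotic stress and loss of reporter substrate are possible causes that have not been separated.

We will therefore leave 50 µL in every well, including controls. Wells with known volume errors will be excluded, because those errors can mimic receptor differences.

At each time point, we will subtract the mean of unstimulated wells with the same receptor and volume. The primary outcome will be the peak of this difference across at least three independent experiments. We will also report baselines, since dim wells inflate fold changes. A response to nonvolatile forskolin placed on the cotton will flag a plate for liquid carryover.

Support for 50 µL is narrow, and the optimum may be higher. A separate plate will check volumes in 10 µL steps, going above 50 µL while the cotton stays clear.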